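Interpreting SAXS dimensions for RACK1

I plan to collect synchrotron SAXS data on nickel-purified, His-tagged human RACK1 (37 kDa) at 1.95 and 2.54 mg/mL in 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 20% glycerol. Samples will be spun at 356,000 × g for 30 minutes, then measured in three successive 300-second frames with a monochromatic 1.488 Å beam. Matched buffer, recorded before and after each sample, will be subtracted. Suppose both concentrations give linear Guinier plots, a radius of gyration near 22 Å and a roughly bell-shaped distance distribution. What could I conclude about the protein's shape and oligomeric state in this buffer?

SAXS averages over all dissolved particles, weighting larger ones heavily, so oligomers readily raise the radius of gyration. A compact 37 kDa protein should give roughly 20–22 Å. Your results would therefore indicate that RACK1 is predominantly a globular monomer at these concentrations, consistent with its β-propeller fold.

Fifteen minutes in the beam could raise a worry about radiation damage, but 20% glycerol and Tris scavenge the radicals responsible. Appreciable damage would also typically cause aggregation or unfolding, inflating the radius, bending the Guinier plot or adding a long tail to the distance distribution. You would have none of these signs, so the conclusion stands. Overlay the three frames as usual before averaging.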